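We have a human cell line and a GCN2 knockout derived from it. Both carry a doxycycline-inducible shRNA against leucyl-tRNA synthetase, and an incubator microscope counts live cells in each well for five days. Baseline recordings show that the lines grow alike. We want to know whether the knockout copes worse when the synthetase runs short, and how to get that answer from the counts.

Start with what produces a count. Let d be the fraction of synthetase removed. Suppose a cell tolerates depletion up to a threshold, which is a in the knockout and a + b in the parent. The margin b is the protection GCN2 supplies. Because no stress response can replace an essential enzyme, a + b is below 1.

This simplified model gives three cases. When d is below a, both lines grow. When d lies between a and a + b, only the knockout fails. When d exceeds a + b, both fail. Saturating doxycycline, the obvious choice, pushes toward the third case, where the counts can match even though b is substantial.

The experiment must therefore place d in the middle interval.

1. Expose the parent to a doxycycline dilution series, holding seeding density and induction time constant.
2. At each concentration, include a nontargeting shRNA control, since doxycycline can itself affect growth.
3. Before the controls reach confluence, calculate loss = 1 − (live count with targeting shRNA / live count with control shRNA).
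4. Select a concentration that gives a clear but modest parental loss. This matters most, because a parent that is just beginning to struggle is near the limit of its protection.
5. Run both lines and their controls at that concentration and a neighboring one, in independent replicates.
6. Verify by qRT-PCR that depletion is similar, since the argument assumes a shared d.
7. Subtract parental loss from knockout loss within each replicate, and report the mean with a confidence interval. A positive difference indicates greater sensitivity.

If both lines collapse, reduce doxycycline, and if neither responds, increase it. The model cannot say where the interval lies or how wide it is, so each hairpin needs its own series.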